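An insecticide tester naturally assumes that a dissolved dose is a delivered dose. On waxy citrus psyllids, however, an oily compound can seem harmless until a little detergent is included, which probably improves wetting and uptake.

A cytometrist may likewise assume that antibodies see all of a cell's TIM-3 receptor. T cells kept long in culture store much of it behind their membrane, so staining drops while the total grows. Whatever is applied from outside reports only on what it can reach.

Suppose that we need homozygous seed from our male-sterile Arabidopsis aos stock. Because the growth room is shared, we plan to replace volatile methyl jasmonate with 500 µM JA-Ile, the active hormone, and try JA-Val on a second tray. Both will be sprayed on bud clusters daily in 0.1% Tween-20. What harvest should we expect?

Here sepals, in place of wax or membrane, probably keep the dose from the anthers. Detergent, which helps with psyllids, is already included and is insufficient. Expect almost no seed from JA-Ile, which essentially fails as a spray. An empty JA-Val tray would therefore reveal nothing about that compound's activity.

1. For seed, spray 440 µM methyl jasmonate in 0.1% Tween-20 daily for two weeks, in separate housing. Free jasmonic acid is a poor substitute.
2. Before judging any conjugate, find a route by which JA-Ile rescues. Application within buds is an untested option.
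3. Treat at least six plants per compound identically, including vehicle and methyl jasmonate controls.
4. Judge delivery by recurring siliques with JA-Ile, and never by whole-flower chemistry.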